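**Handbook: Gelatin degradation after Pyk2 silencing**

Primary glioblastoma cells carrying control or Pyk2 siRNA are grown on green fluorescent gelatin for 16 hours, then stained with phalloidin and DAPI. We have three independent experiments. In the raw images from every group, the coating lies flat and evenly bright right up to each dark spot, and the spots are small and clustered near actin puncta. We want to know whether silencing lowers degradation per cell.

Ordinary thresholding is adequate for this set. Pyk2 knockdown can make cells pull gelatin off the glass, leaving sharp gaps beside bright folds that a threshold would count as digestion. Such gaps need separate scoring. Here the coating is flat and even around every spot, including those under silenced cells, so there is nothing to exclude.

1. Estimate the background from intact gelatin and correct uneven illumination, so that dim corners are not counted as digestion.
2. Choose one threshold that separates intact coating from clear digestion. Apply it to both groups, because different cutoffs could create a difference by themselves.
3. For each coverslip, divide the total degraded area by the number of nuclei in the same fields. This accounts for differences in cell number.
4. Record the percentage of cells with actin puncta over dark spots. The share of cells forming invadopodia can stay constant while the amount digested changes.
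5. Compare the groups across the three experiments, since fields from one coverslip are not independent replicates.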